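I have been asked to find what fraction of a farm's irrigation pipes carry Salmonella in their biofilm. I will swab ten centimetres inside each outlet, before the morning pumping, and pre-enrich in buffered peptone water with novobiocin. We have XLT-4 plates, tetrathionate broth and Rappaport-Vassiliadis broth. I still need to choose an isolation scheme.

Using two broths feels thorough, yet they work on one principle, and methods built alike tend to err alike. Two antibodies can highlight the same wrong protein, probably because they recognise overlapping regions. My overlap is selective growth in liquid. Cells that tolerate it badly would be missed twice, and I would report too few contaminated pipes.

Surface-water Salmonella can escape both broths yet grow directly from the pre-enrichment, possibly owing to stress. I can only suspect this of biofilm. To find out, I will run both broths and also streak each pre-enrichment onto XLT-4 that day, reading after 24 and 48 hours at 37°C. Confirmed isolates unique to that plate would demonstrate the loss. No pipe gets "not detected" until every route is negative.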